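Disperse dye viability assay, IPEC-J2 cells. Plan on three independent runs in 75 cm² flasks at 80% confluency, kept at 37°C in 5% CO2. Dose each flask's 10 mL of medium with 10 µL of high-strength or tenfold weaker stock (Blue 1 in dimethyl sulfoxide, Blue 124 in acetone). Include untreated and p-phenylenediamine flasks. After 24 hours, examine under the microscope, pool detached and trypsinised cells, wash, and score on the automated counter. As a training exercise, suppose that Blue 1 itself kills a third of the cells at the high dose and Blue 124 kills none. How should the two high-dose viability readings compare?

A cell in either flask first meets a brief plume of solvent, which mixing dilutes to 0.1%. Neither dimethyl sulfoxide nor acetone should appreciably harm it at that level over 24 hours, so the different vehicles are unlikely to create or conceal a one-third loss.

A cell killed by Blue 1 then rounds up and may detach, but pooling returns it to the sample. If it fragments or fails to pellet during washing, it escapes counting and viability reads somewhat high. Nearly all the dead cells would have to vanish to erase the difference, which is unlikely within a day.

A surviving cell may take up blue dye, which could mimic death if the counter uses trypan blue. However, it passes through trypsin, quenching and washing, shedding free and loosely held dye. Across a single cell's thickness, the remainder would need to reach roughly several millimolar to resemble a dead cell's dark staining. A faint tint is more likely, and prompt counting should find its membrane intact.

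High-dose Blue 1 should therefore read clearly lower, at about two-thirds of untreated viability or slightly above, while Blue 124 should match untreated cells. With a 95% baseline, that means roughly 65–70% against 95%.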